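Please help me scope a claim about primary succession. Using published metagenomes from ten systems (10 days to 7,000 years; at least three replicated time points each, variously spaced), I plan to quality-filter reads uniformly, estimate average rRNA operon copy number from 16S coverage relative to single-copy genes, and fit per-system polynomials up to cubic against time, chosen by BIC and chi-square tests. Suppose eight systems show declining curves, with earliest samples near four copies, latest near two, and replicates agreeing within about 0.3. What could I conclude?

The first thing I'd weigh is whether the polynomials could manufacture the trend. With three distinct ages, a quadratic passes through every time-point mean, as a cubic does with four, and uneven spacing lets one old site control much of the curve. Bends and plateaus could therefore reflect the model. Your decline, however, is present in the observations themselves. A fall of two copies is six or seven times the disagreement among replicates, and you would see it by comparing early and late samples with no fitting at all. Model choice limits what you can say about shape but doesn't threaten the direction.

I'd also consider whether the coverage ratio could halve for technical reasons. Dividing by single-copy genes largely removes depth and genome size effects, and a constant recovery bias within a study leaves its trend intact. You would need a roughly twofold bias aligned with age in eight separate systems. Organellar 16S is worth excluding, but plant material usually increases during succession, which would tend to work against your decline.

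You could conclude that community-average rRNA operon copy number fell from about four to about two in eight of ten systems, making it a recurrent feature of primary succession across the settings and timescales those eight cover. That is consistent with early colonists capable of rapid growth giving way to slower-growing, more resource-efficient organisms, although copy number is a proxy and you haven't measured growth. Show the points with the curves, describe the two exceptions, and avoid interpreting turning points or precise rates in the sparsely sampled series.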